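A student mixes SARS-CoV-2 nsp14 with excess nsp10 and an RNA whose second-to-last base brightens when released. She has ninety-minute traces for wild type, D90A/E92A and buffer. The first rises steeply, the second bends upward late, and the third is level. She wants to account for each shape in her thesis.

The reporter is penultimate, so light requires two cuts. With each at rate k, the fraction released by time t is 1 − (1 + kt)exp(−kt), initially about (kt)²/2. Weak catalysis therefore produces a lag and then a rise. Whether D90A/E92A has such activity is disputed between labs, so she must test its source. Independent contaminants should contribute roughly additively, whereas nsp10 stimulates nsp14. She should assay each separately purified subunit alone, including the mutant, and then together at matched concentrations. Comparable activity alone suggests contamination. Activity only on mixing supports intrinsic catalysis, without excluding wild-type carryover.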